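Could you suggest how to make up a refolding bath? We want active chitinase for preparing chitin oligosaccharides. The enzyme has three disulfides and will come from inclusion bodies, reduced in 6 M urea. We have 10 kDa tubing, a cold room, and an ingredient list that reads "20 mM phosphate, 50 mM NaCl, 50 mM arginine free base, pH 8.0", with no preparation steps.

Your list gives a target value without saying when it applies, and one ingredient can move that value. In any such recipe, the order of work decides what you get. Adjusting last cancels the ingredient's effect on the solution, even if that effect is part of why it works.

Here the free base lifts the phosphate from pH 8 to about 10–10.5. Alkalinity plausibly helps the chains repel each other and exchange disulfides faster. Bring it back to 8 and you may lose your enzyme as precipitate, with all the arginine still present. The evidence is qualitative and limited to one chitinase, so try a small amount first.

Set the phosphate and salt to pH 8.0, and only then add 8.71 g/L arginine free base. Record the pH cold and leave it uncorrected. Titrate separate portions to pH 9 and pH 8 with HCl.

Using fresh urea solutions, dilute the protein on ice through 4, 2.5 and 1.75 M urea. Finish with half a volume of urea-free buffer containing 0.2 M arginine, aiming for at most 0.5 mg/mL protein. Dialyse one small bag in each cold bath for about 16 hours, then in fresh buffer for 6–12 hours. Assay at a common pH, and commit the batch to whichever condition returns the most total activity.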